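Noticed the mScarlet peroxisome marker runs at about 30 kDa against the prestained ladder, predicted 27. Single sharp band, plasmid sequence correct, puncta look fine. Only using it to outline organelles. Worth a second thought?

No, that's normal. An apparent 30 kDa for a 27 kDa protein is within ordinary SDS-PAGE error, especially against a prestained ladder, whose bands shift with the gel and buffer system. Any linker or targeting tag adds a little too. With the correct sequence, one sharp band and good puncta, go ahead and use it.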